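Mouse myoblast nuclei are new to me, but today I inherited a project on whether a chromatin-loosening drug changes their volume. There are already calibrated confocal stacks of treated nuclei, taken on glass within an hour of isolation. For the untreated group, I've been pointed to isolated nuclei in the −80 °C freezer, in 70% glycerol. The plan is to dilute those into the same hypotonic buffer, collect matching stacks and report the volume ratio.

That ratio could show swelling even if the drug does nothing. Human nuclei stored like this can stay a quarter narrower and a third lower after dilution, losing over half their volume. The evidence is slim and may not carry over to mouse, so I can't just apply a correction. I need fresh untreated nuclei, ideally isolated alongside a new treated batch. To learn what our freezer protocol does, I'll also store half of that control and compare widths and heights for at least 20 nuclei per half under our imaging conditions.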